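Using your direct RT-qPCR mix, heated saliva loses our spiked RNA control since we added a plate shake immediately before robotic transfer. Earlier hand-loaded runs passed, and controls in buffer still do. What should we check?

The shake is most likely resuspending mucus and debris that previously settled, carrying inhibitors into the reaction. Remove it, or shake earlier and let the plate stand for at least five minutes, then aspirate well above the sediment with tip mixing off. Spinning at about 2,000 g for three minutes may also work.

The benefit of settling or spinning varies between labs, and your loading also changed, so split a few salivas into shaken, settled and spun portions and load each by hand and by robot. Failure with shaking implicates debris. Failure only with the robot suggests tip depth, bubbles or viscosity, so check delivered volumes and slow the aspiration.

If failures persist, dilute the saliva 1:4 and spike directly into the reaction mix. Recovery with dilution suggests inhibition, while recovery with later spiking suggests degradation, so shorten any wait beyond settling and keep plates cold. Confirm any fix with weak positives, and extract samples whose spike still fails, even if RNase P amplifies normally.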